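A score that depends on two things can rank groups by the one that nobody meant to measure. Gene-silencing RNAs, for example, are judged by how well they extinguish a fluorescent reporter bearing their target. On long reporters, the target's location matters as well as the RNA's potency, possibly through folding or continued translation, and good candidates get discarded.

Psychologists meet this pattern when they use sums of different lengths to delay children's recall of earlier answers. Short sums leave more memorable answers, and in a fixed mixture these tend to wait longest. Ease offsets delay, so forgetting seems slight or even reversed.

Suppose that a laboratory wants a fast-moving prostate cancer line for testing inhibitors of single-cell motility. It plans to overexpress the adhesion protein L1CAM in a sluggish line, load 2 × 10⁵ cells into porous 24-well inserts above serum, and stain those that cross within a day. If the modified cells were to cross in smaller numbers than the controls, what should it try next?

This ranking, too, has a second ingredient. Alongside speed sits stickiness, just as location sits alongside potency. So many cells blanket the membrane, and the stickier ones probably restrain each other there. Adding cells or time could make matters worse, and the laboratory might throw away the very line it wanted. Outright reversal is documented in just one line, so a faster cell is a possibility to check.

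The next attempt should use fewer cells and less time. About 2 × 10⁴ per insert leaves some nine-tenths of the membrane free. Both lines should be tried at 4, 8 and 16 hours, beside the original density, and low numbers met by counting whole membranes and adding inserts. The laboratory should keep the two densities' results separate, and choose its line from the earliest countable sparse inserts in which most cells are still on their own.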